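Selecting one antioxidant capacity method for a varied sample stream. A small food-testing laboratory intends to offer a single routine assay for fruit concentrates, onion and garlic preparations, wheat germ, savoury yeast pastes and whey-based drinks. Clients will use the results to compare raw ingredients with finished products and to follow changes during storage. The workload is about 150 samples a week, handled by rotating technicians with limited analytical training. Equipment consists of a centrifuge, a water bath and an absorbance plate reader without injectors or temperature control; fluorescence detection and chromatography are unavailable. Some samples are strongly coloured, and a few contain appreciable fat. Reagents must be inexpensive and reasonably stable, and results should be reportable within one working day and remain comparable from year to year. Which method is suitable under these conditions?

CUPRAC is the best fit. Its reagents are cheap and stable, and it responds to both phenolics and thiols. That matters for yeast, wheat germ, whey and alliums, since FRAP largely misses thiols alone and can give exaggerated readings when they are mixed with phenolics.

Combine 50 µL each of 10 mM copper(II) chloride, 7.5 mM neocuproine in ethanol, 1 M ammonium acetate at pH 7 and diluted extract. Cover, hold for 30 minutes at room temperature and read at 450 nm. Run two dilutions in duplicate against Trolox standards of about 25 to 400 µM. Subtract a colour blank for each extract, replacing the copper with water.

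Fix one extraction per product type. Use 70% ethanol for most, add an acetone extraction for fatty samples, and centrifuge until clear. Ethanol removes most whey protein, so use the urea-buffer version of CUPRAC if clients want its contribution included. Standardise the time between crushing and extracting fresh alliums.

Report Trolox equivalents both as received and per gram of dry matter, so that ingredients and products compare fairly. For continuity between years, chart a frozen control aliquot on every plate and overlap old and new control batches.

ABTS is the runner-up. Reading at 734 nm helps if colour overwhelms the blanks, but its radical needs overnight preparation and daily adjustment, which suits rotating staff less well.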